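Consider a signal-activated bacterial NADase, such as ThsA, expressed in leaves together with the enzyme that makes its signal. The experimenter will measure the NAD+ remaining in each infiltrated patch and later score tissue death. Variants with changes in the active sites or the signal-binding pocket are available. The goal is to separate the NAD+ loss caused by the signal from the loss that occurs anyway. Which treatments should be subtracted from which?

The usual approach takes a pocket mutant as the baseline, which wrongly assumes that changing the pocket can only remove activity. In eds1 Nicotiana benthamiana leaves, overexpressed Bacillus cereus ThsA pocket mutants, including R371A, deplete more NAD+ than wild type without any ThsB. R371A kills tissue in about five days.

Let V be NAD+ without an active NADase, B the loss from unstimulated wild type, and S the further loss caused by signal. Unstimulated tissue reads V − B, and stimulated tissue reads V − B − S. A pocket mutant alone reads V − B − X, where X is its excess depletion.

Subtracting the stimulated reading from the mutant reading gives S − X, which understates the signal's effect. To find X, subtract the mutant reading from that of unstimulated wild type. Doing so in the actual host captures X whether it comes from lost self-restraint or from a host metabolite.

The experiment follows from these terms.

1. Prepare Agrobacterium by inducing for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone.
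2. To obtain V, B and X, infiltrate 4- to 5-week-old plants separately with empty vector, catalytically dead N112A, wild type and mutant, plus SARM1-TIR as a positive control. Use OD600 0.80, including p19 at 0.05.
3. To obtain S, pair wild type with ThsB-Auto and with inactive ThsB-Auto E85Q. Also pair N112A with ThsB-Auto, using 0.40 each throughout.
4. Freeze and homogenize three 6-mm discs at 40 hours. Add 300 μl cold lysis buffer, centrifuge at 5000 rpm for 5 minutes at 4°C, dilute 1:3 and quantify NAD+.
5. Assess death on days 5 to 6, and perform everything at least three times.

Positive X disqualifies a mutant. Otherwise, calling it signal-blind still requires protein accumulation and no response to ThsB-Auto. Use N112A plus ThsB-Auto as the NADase-negative control, and calculate S as NAD+ with wild type plus E85Q minus NAD+ with wild type plus ThsB-Auto.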